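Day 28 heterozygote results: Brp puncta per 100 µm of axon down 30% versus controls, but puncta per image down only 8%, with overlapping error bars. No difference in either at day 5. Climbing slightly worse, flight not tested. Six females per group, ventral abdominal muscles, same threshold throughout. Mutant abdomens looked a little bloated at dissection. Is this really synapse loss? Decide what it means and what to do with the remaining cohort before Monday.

This isn't evidence of synapse loss yet. Your numbers imply about 30% more axon per image (0.92 divided by 0.70 is 1.31), so most of the density drop probably comes from the denominator. The 8% fall is inconclusive with six animals, and slightly worse climbing could simply reflect heavier flies.

There are three explanations worth separating:

1. Bloating may have stretched the muscles and terminals, spreading the same puncta over more length. Expect larger muscles and wider bouton spacing, with similar branch numbers.
2. The terminals may have sprouted. Expect extra branches with little Brp on normally sized muscles, which would be a real age-dependent phenotype.
3. There may be modest loss or dimmer Brp, which a fixed threshold would score as loss. True loss should lower the count per whole terminal across reasonable thresholds.

Here is what I would do before Monday:

1. Today, reanalyze the existing images blind. Plot total puncta, axon length, branch number and muscle dimensions separately, with one value per fly. Use complete terminals on the same identified muscle wherever you have them.
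2. Flight test the remaining cohort and photograph their abdomens, keeping track of individuals so you can relate bloating to the imaging.
3. Dissect about 10 to 12 per genotype if numbers allow, recording the exact age. Use calcium-free saline and consistent pinning, and note whether the swelling is fluid, crop or eggs. Stain both genotypes together for Brp, HRP and phalloidin, adding a glutamate receptor antibody if you have a working one.
4. Fix the thoraces from those same flies, since flight muscle gives you a comparison unaffected by abdominal stretch. Arbors there can lengthen while their synapses deteriorate, so score the fraction of HRP-defined boutons that retain a synaptic marker such as Synapsin.
5. Keep any spare flies for day 35 to 42, unless they are already dying.

Call it synapse loss if puncta per complete terminal fall, especially with receptor clusters left unopposed. Until then, report it as reduced Brp density with apparently greater axon length.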